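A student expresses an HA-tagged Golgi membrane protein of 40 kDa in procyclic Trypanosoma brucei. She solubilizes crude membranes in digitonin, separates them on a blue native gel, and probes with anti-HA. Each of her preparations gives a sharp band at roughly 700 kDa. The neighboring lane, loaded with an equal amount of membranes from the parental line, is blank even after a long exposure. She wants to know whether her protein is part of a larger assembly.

Question 1. Under what circumstances would such a band be misleading?

It would mislead if the antibody were recognizing something other than the tag. In these cells, anti-HA can give a nonspecific band of about this size, making unrelated tagged proteins appear to share a complex. This may not happen in every laboratory, so check your own antibody against cells without the tag.

Question 2. Could that explain her result?

No. The parental membranes contain the same endogenous proteins and were probed on the same blot at equal loading. A cross-reacting species would have appeared there too. Since that lane is empty, her band depends on the tagged protein.

Question 3. What should she conclude and do next?

She should read the blot in the normal way and report that the protein migrates in an assembly with an apparent mass near 700 kDa. The figure should show both lanes and the markers. She can then purify the assembly to identify possible partners, using the tag and antibody she already has.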